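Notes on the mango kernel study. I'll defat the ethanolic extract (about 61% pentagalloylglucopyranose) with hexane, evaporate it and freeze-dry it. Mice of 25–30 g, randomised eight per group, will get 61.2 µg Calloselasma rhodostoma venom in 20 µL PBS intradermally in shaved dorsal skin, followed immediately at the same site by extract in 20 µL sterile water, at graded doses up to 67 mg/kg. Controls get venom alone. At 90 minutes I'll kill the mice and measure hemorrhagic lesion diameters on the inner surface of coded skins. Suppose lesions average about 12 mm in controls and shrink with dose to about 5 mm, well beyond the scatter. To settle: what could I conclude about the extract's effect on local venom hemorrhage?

My first concern is that treated mice get a second injection and controls don't. An extra 20 µL of water could dilute or spread the venom, and hypotonic fluid can injure tissue. To explain my result, though, it would have to shrink lesions progressively, and every treated group gets the same volume. A water-only second injection would tidy the baseline, but the vehicle can't plausibly produce a graded fall from 12 to 5 mm.

I also wonder whether this is just a tannin binding protein. The top dose is roughly 1.8 mg, about thirty times the venom's mass, and pentagalloylglucopyranose binds proteins and metal ions readily. It could well inactivate the hemorrhagic zinc metalloproteinases on contact. That would still be real inhibition in the skin, so it limits what I can say about specificity without undermining the effect.

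I could therefore conclude that the extract dose-dependently reduces local hemorrhage from this venom in mice when injected immediately at the same site. At best, diameter falls by about 58% at 90 minutes, or area by roughly 83% for circular lesions. Pentagalloylglucopyranose is the likely contributor, though I haven't isolated its role or shown that delayed or systemic treatment works.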